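When does a drug's effect reveal what a pathway does? Bafilomycin stops lysosomal digestion, so proteins sent to lysosomes should collect there. Yet long treatment can leave a Golgi protein in the Golgi, probably by stalling its exit, and its normal delivery is underestimated.

The chaperone BRICHOS stops amyloid clusters forming on fibrils, but also neutralises clusters made from free protein, so the fibril route gets credit for both. Each reagent reaches the measurement by a second path.

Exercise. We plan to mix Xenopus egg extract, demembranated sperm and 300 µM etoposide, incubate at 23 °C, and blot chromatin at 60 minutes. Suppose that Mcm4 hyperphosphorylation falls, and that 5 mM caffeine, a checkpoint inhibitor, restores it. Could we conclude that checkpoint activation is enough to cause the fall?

Solution. The drug is present while nuclei are being built, and anything it does to their construction will be counted as signalling.

Etoposide added with sperm can trap topoisomerase II on decondensing chromatin, stunt nuclei and reduce bound Cdc7, the Mcm4 kinase, independently of the checkpoint. Cdc7 normally outpaces checkpoint-driven dephosphorylation, so the fall probably needs both effects. Caffeine rescue would show only that the checkpoint is necessary.

Laboratories differ on this, so compare additions at 0, 15 and 30 minutes, with and without caffeine, measuring nuclear size, Cdc7 and Mcm4. If caffeine restores Mcm4 phosphorylation but not Cdc7, report two effects. To test the checkpoint alone, add etoposide about 30 minutes after sperm, once nuclei have formed.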